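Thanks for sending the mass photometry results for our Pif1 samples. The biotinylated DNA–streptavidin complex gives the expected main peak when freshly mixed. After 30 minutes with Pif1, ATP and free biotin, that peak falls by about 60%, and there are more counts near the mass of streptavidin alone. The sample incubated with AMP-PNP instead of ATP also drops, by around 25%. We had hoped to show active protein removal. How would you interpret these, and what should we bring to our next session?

The results are consistent with active removal, but do not yet establish it. The extra 35 percentage points lost with ATP are encouraging, provided they reproduce. The AMP-PNP loss has three plausible explanations:

- Pif1 may bind the complex and shift it to a higher mass without removing anything. Look for a peak heavier by one or more Pif1 molecules.
- Adsorption or dilution differences may reduce counts, or some streptavidin may exchange passively with biotin. Exchange is more likely if you use standard internal biotin-dT within a duplex, which holds streptavidin less well than in a single strand. A 30-minute sample of the same complex with free biotin but no Pif1 tests for these losses. If exchange is substantial, use a PEG4 spacer or traptavidin, a variant that releases biotin more slowly.
- The AMP-PNP may contain ATP, which hexokinase and glucose pretreatment would remove.

Counts near streptavidin also need care, because at roughly 53 kDa it is near the lower detection range and could overlap free DNA or a truncated Pif1.

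For the next session, please bring:

- Each component separately, plus fresh complex and your reaction buffer, so we can assign the peaks.
- Enough material for triplicates with ATP, AMP-PNP, no nucleotide and no Pif1, all containing free biotin.
- An ATPase-dead Pif1, if available, as the strongest control.

We should sample at 0, 5, 15 and 30 minutes, quench with EDTA, dilute identically to about 10 to 20 nM, and compare peak fractions. Try raising the salt after quenching to release Pif1. If peaks still overlap, a native gel showing ATP-dependent appearance of free DNA would settle it.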